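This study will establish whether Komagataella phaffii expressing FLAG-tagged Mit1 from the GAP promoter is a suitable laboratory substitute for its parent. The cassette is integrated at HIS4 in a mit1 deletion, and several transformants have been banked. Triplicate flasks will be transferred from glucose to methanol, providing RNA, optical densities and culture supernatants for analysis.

Transformants will be analyzed separately by verified copy number (one, two or three), each against a complement expressing tagged Mit1 from its native promoter. Pooling would obscure the expected shortfall: a single GAP cassette does not keep up with methanol induction of the native gene, which lowers AOX1 and DAS expression and slows growth.

The primary outcomes will be methanol growth over several days and formaldehyde clearance, measured by Nash assay at 410 nm. Glucose growth will not count as evidence of rescue.

MIT1, AOX1, DAS and FLD1 will be quantified at hours zero through four as 2^(−ΔΔCt), with ACT1 as reference and the glucose-grown complement as the common calibrator. An advantage at hour one alone will not establish sufficiency.

The smallest dosage matching both primary outcomes will be selected. Because two copies can normalize growth without normalizing concentration dependence, transcripts will also be compared after 2.5 hours in 0, 0.01, 0.1 and 1% methanol. Work requiring the native peak near 0.1% will retain the native promoter.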